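"The dye stayed dim, so no fibrils formed." This can be quite wrong for amyloid-beta peptide mixed with a non-ionic amphipol polymer. Fibrils can grow abundantly while their reporter, thioflavin T, hardly responds, possibly because polymer covers the grooves where it binds. More generally, something added to a sample can hide a target from its detector.

**Practice problem**

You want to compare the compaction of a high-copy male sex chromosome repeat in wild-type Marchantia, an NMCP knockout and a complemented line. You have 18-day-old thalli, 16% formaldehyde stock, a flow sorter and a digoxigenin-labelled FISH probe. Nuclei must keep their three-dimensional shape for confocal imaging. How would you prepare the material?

**Match the parts**

Preserving shape takes an additive, which may also block binding, and unequally between samples.

| Role | Amyloid assay | FISH |
|---|---|---|
| Target | Fibrils | Repeat DNA |
| Detector | Dye | Probe |
| Possible cover (unproven) | Polymer | Crosslinks |
| False reading | No fibrils | No locus |

**What you must know**

The table cannot predict the vulnerable line or the dose. Fixation that works for wild type can abolish the knockout's signal, high copy number notwithstanding. At 0.1% formaldehyde the signal returns, although the evidence is qualitative.

**What to do**

Start all lines at 0.1% (125 µL of stock in 20 mL), for thirty minutes under vacuum. Pilot 0.3% and 1% in every line too, never in wild type alone. Choose one concentration giving intact DAPI outlines and high, comparable detection throughout.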